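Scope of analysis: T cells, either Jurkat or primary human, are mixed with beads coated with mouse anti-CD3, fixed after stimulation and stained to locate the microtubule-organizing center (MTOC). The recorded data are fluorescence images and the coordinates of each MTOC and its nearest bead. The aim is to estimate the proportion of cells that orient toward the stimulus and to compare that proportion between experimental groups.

The usual first move is to call every short MTOC-to-bead distance polarized. However, Jurkat cells can efficiently ingest the beads, creating proximity without a surface synapse. Discarding those cells is inadequate when ingestion is widespread, because the remainder may be atypical.

Jurkat experiments will therefore use a flat substrate. Cells precoated with mouse anti-CD3 will contact anti-mouse IgG-coated glass for 15 minutes at 37°C before fixation. We will evaluate all cells in random z-stacks, totaling at least 70 per group, and require the MTOC to be both central and at the substrate in xz and yz.

Primary cells can also ingest beads. After 15 minutes of stimulation, we will fix them and apply fluorescent anti-mouse IgG before permeabilizing, which marks only exposed beads. We will report the enclosed or deeply wrapped fraction and adopt the flat substrate if it is substantial. Otherwise, polarization means an MTOC less than 4 µm from the center of a confirmed external 4.5 µm bead.

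How much ingestion distorts scores has not been measured, and it can coexist with true polarization. Beads remain acceptable wherever this stain shows it is rare.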